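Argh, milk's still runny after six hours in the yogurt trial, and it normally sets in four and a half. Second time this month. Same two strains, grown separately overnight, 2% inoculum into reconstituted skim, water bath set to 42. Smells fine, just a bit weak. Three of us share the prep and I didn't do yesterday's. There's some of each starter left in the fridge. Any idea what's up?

My best bet is a weak starter, perhaps grown too long, too warm or from a tired transfer, especially with three people sharing the prep. First, though, put a thermometer in a bottle of water in the bath to confirm it really reaches 42°C. The other candidates are the milk (too dilute, heated differently or still hot at inoculation) and, less likely, phage.

Measure the runny batch's pH now. Around 4.6 means the cultures worked, so check the powder weight and heat treatment, typically 10 to 12% solids and 85°C for 30 minutes. Above about 5 means slow acidification. Check that both leftover starters have clotted, and ask what was actually done yesterday.

Then grow fresh starters from stock and set up four tubes in one carefully made batch of milk: both leftovers, both fresh, and each leftover with its fresh partner. Use your usual 2% and read the pH hourly. If only tubes containing a particular leftover lag, replace that starter. If all work, suspect yesterday's milk or handling. If all lag, try another lot of powder.

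Should fresh starters keep failing in good milk, suspect phage, clean thoroughly and swap strains, starting with the Streptococcus thermophilus. A shared prep sheet of times, temperatures and starter pH will make any repeat easier to trace.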